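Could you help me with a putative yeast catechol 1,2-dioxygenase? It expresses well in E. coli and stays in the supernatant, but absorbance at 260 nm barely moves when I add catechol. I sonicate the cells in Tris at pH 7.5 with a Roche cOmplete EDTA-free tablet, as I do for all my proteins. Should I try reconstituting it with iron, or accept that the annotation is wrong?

Test the tablet before pursuing either explanation. Although it contains no EDTA, that cocktail can almost abolish yeast catechol 1,2-dioxygenase activity. The evidence covers only one enzyme, so check yours directly.

Split a fresh pellet, lyse it cold with and without cocktail, and assay promptly against empty-vector controls. Avoid freezing or overnight storage, which can also cause false negatives. Then add cocktail to some inhibitor-free lysate at your usual dose and exposure time. If omission reveals activity and addition suppresses it, score the gene functional and retest any earlier negatives.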